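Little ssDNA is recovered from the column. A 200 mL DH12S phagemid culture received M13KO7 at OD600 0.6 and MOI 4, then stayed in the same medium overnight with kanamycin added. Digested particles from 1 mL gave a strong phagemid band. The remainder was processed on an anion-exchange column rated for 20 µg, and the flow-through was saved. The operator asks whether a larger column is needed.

Yes, use a larger column. Production itself can fail in this system when few cells are infected or the culture is diluted afterward, although reports vary and a side-by-side gel is the way to check in your lab. This culture was infected dense at its final volume, and the strong band confirms that it produced well.

Treat this as ordinary overloading, since one flask can supply over 300 µg. Confirm that the flow-through contains DNA, then load it onto a high-capacity anion-exchange midi column with an adequate rating. Keep the growth conditions unchanged.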